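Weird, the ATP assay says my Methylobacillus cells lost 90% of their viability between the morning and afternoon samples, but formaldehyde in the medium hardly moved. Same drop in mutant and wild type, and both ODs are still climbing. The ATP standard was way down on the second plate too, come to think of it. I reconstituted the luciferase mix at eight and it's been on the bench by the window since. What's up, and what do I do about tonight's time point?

Your luciferase mix has most likely lost activity after a day of warmth and light. The standard contains no cells, so its drop points to the assay, and the rising ODs and matching drop in both strains agree.

For tonight:

1. Reconstitute fresh mix or thaw an unused aliquot. Keep it cold and dark, bringing only what you need to room temperature before reading.
2. Before sampling, test old and fresh mix against freshly diluted ATP. If only the old mix reads low, you have your answer. If both read well, the afternoon standard may have degraded or that plate was misread. If both are low, check the gain, integration time and ATP stock.
3. Put a full standard curve and medium blanks on the plate, and keep the delay between mixing and reading constant.
4. If you have no fresh reagent, sample on schedule, extract immediately by your usual method and freeze at minus 80. Avoid pelleting live cells first, since ATP changes within seconds. Plate dilutions too if viability is the key result.

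Recalculate the afternoon samples against their own plate's standard and normalize to OD. If the drop disappears and the signals are well above blank, that point may be usable with a note. Freeze leftover fresh mix in single-use aliquots if the kit allows.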